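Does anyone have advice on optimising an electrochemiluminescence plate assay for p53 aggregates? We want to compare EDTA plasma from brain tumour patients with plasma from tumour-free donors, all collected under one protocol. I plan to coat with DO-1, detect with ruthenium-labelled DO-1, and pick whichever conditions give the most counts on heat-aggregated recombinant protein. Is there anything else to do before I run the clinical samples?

Yes, reconsider the detector and how you select it. Using DO-1 twice excludes monomers, but p53 naturally forms dimers and tetramers that can bridge the two antibodies. These probably account for the high control readings this pair gives in plasma, and changing the label will not remove them. Maximising counts on recombinant protein hides the problem and tends to favour DO-1.

1. Keep the DO-1 coating, which captures all conformations. Label PAb240 as an alternative detector, because it recognises an epitope uncovered by unfolding.

2. Test both detectors on a minimum of ten patients and ten donors. Select the one that distinguishes them and puts donors close to blank wells, even at much lower counts. This step matters most. The pairing comes from digital bead assays, so it also checks whether your reader is sensitive enough.

3. Borrow the bead conditions as a starting point. Bath-sonicate 20 µL plasma in ice water for five minutes, add 80 µL diluent, and capture for 30 minutes at 30°C. Wash, apply 0.3 µg/mL detector for ten minutes, wash again and read. Plates may need longer incubations. Tune concentrations by signal-to-blank ratio and dynamic range.

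4. Make a calibrator by coupling equal amounts of the two PEG-spaced epitope peptides to 15 nm carboxylated silica with EDC and sulfo-NHS. Your heated protein varies too much to be more than a positive control.

5. Fit a four-parameter logistic curve weighted by 1/y² and report particle equivalents. The detection limit is the concentration corresponding to the blank mean plus 2.5 standard deviations.

6. Verify that the difference remains after dividing by total protein, and check extreme wells for anti-mouse antibody interference.

7. Since PAb240 also binds unfolded monomers, use the same pair for pull-down and super-resolution imaging, comparing cluster sizes with denatured monomer.

Validate any threshold independently, and do not infer tumour type or TP53 mutation from a high value.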